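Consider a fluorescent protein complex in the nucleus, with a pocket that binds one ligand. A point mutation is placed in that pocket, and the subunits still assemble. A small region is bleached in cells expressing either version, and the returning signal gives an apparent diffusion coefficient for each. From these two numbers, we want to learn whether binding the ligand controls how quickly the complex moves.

With rapid exchange on immobile sites, only free complexes travel, so D = Dfree/(1 + L + P). Here L and P are the ratios of ligand-bound and partner-bound complexes to free ones. Reducing either raises D, and normal assembly establishes neither. Thus influenza PB2 F363A, which assembles but loses most RNA polymerase II association, is fast without implicating cap binding. To isolate L, check that P is preserved by comparing endogenous partner per purified complex with wild type. Then verify that ligand binding and its dependent activity are gone. Otherwise an unchanged D, as with F404A, may simply mean an unchanged L.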